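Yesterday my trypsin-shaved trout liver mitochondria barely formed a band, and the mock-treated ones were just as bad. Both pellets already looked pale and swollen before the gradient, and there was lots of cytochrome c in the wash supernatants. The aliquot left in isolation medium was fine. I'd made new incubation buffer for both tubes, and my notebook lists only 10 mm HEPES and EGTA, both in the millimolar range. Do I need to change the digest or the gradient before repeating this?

No, fix the incubation buffer first. If your notebook is complete, it has no sucrose or other osmotic support, so the mitochondria swelled and ruptured their outer membranes. That accounts for the pale pellets, released cytochrome c and poor bands. The equally bad mock argues against trypsin, and the damage appeared before the gradient.

For the repeat:

1. Remake the buffer with 250 mM sucrose (8.56 g per 100 mL), 10 mM HEPES and 1 mM EGTA, adjusted to pH 7.4 with KOH. If you have an osmometer, expect roughly 270 to 300 mOsm/kg. Your isolation medium also works, provided you omit BSA and protease inhibitors, which interfere with the digest.

2. Start with fresh mitochondria. Restoring sucrose will not repair yesterday's outer membranes, and trypsin would reach the intermembrane space.

3. Before committing the prep, hold small aliquots in the new buffer, yesterday's buffer and isolation medium for your usual digest time. Swelling lowers absorbance at 540 nm, so the new buffer should match isolation medium while the old one reads lower. Compare between tubes, as the drop can happen before your first reading.

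4. Run the digest and gradient as before, stopping both tubes with soybean trypsin inhibitor. Check that the trypsin dilution, stop solution and washes are not made with yesterday's buffer.

5. Save pellets and supernatants before the gradient. Cytochrome c should stay in both pellets, while an exposed outer membrane marker such as TOM20 should disappear only with trypsin, assuming your antibody recognizes the trout protein.

If the mock still swells, check the pH and stocks, then incubate in isolation medium and resuspend more gently. Only if the mock is healthy and the treated sample leaks would I reduce the trypsin or shorten the digest.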